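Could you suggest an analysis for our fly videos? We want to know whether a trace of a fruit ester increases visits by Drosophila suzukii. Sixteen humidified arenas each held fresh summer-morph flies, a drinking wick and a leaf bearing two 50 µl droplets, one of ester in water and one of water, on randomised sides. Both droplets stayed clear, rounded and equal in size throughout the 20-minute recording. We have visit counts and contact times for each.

Your water control is suitable. I would ask for a plain agar blank if you were comparing a gel or paste with water, because flies can favour a lasting, moist object whatever it contains. Your two droplets were both liquid, looked alike and lasted the whole recording. The ester is the only difference, so analyse the experiment as it stands.

First, total the visits to each droplet in each arena. That gives you sixteen pairs, and individual flies or visits should not be counted as further replicates.

Next, plot the ester-minus-water differences and test them with a two-sided paired t-test, or a paired permutation test if they look far from normal. Report the ratio of mean ester visits to mean water visits, with a 95% confidence interval from bootstrapping whole arenas.

Then do the same separately for contact time, which addresses whether the ester keeps flies at the droplet.

If visits are clearly higher, you can conclude that this concentration increases visits at close range. Attraction over longer distances or in a crop would need its own experiment.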